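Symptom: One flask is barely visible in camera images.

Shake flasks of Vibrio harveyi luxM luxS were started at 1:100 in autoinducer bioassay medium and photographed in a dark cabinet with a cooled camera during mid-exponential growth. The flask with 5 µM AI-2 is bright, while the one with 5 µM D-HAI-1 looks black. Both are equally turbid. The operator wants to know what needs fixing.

Likely cause: This may be normal. Receptors still lacking signal hold light down, leaving HAI-1 cultures about a thousandfold dimmer than AI-2 cultures at this stage.

Action: Before replacing the stock, image flasks containing 0.25 µM AI-2 with and without 0.1 µM HAI-1. Subtract background from unsaturated images and divide by optical density. An approximate doubling indicates working reagent.

Caution: Not every laboratory sees this gap, so check your strain by imaging early and again overnight. Late brightness may include help from accumulated endogenous CAI-1 and cannot be credited to HAI-1 alone.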